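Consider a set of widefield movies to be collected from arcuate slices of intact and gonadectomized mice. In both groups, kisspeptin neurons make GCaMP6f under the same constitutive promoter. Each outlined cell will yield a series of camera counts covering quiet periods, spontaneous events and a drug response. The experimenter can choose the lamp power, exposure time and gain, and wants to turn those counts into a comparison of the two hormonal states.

At fixed gain, a pixel reads approximately

C = D + kPtB,

up to a ceiling M. Here D is camera offset, k is an instrument constant, P is delivered power, t is exposure and B is tissue brightness. Apart from background, B is the amount of indicator multiplied by its calcium-dependent brightness per molecule.

A constitutive promoter bears only on the first factor, and counting events says little about the second during quiet periods. Similar protein and event rates therefore do not imply similar resting B. In these neurons, it can be severalfold higher after gonadectomy.

Now suppose intact cells rest at a quarter of the usable range. Cells four times brighter would reach M before stimulation, and every further rise would be lost. The procedure follows from this.

First, peak counts must stay below M while dim events remain above noise. Since peak B is unknown, pilot both groups with the strongest stimulus. No later calculation can substitute for this step.

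Second, counts compare B directly only when kPt is equal. To study resting brightness, begin each slice at a common, nonsaturating setting and compare event-free, background-subtracted values, nesting cells within slices and animals.

Third, if no single P suits event recording, fix t and gain and lower P where B is high, until baseline histograms agree. Initially place their 90th percentile below about 0.3M.

Fourth, rearranging gives kB = (C − D)/(Pt). Recording settings and measuring power thus lets you estimate the difference that matching removed.

Fifth, let F be background-subtracted counts and F0 their resting value. The ratio (F − F0)/F0 cancels kPt. Noise does not cancel, so scale thresholds cell by cell. Resting brightness remains in the denominator, so compare amplitudes cautiously.

Finally, check for unclipped peaks and comparable adjusted baselines and bleaching. Because B is a product, explaining it requires protein measurements and calibrated ratiometric or lifetime calcium measurements. Altered resting calcium remains unproven, and the size of the brightening rests on limited evidence.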